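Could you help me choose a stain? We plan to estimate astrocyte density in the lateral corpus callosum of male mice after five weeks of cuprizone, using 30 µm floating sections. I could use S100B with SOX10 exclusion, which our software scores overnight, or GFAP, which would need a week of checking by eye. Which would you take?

Either way, you are asking one label to stand for a mixed population. A label finds only the members that carry its particular feature, and the others are recorded as absent. Plankton counters meet this with Richelia, a symbiont of diatoms that is counted by its orange glow. In certain blooms it glows red, for unknown reasons, and occupied hosts look empty.

Your equivalent is an astrocyte without S100B. Such cells happen to be rare at the demyelinating midline but common laterally, where S100B can miss up to about a third of GFAP-positive cells. That size rests on limited evidence, but your overnight density would err low.

Take GFAP, because coverage of the region matters before convenience. First co-stain spare sections for GFAP, S100B, SOX10 and DAPI, and find what share of the SOX10-negative cells carrying either marker each one detects. Hold the distance from the midline constant. Then segment nuclei in three dimensions and score a surrounding shell, requiring GFAP continuous with a cell body or emerging processes. Check this against blinded manual counts, and report the result as GFAP-positive astrocytes.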